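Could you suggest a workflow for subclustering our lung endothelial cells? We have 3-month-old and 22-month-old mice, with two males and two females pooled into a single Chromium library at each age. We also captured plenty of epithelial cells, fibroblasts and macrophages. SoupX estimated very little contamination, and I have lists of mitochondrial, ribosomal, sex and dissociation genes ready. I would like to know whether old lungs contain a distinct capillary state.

A quick run could give you an "aged capillary" cluster that mostly reflects library preparation. Cmss1 and Cdk8 can be elevated throughout one library even when ambient contamination is low, and your lists cover neither.

First, add both, plus Gm42418 and Malat1. Then search for your own offenders before extracting the endothelium. Compare old with young within each major cell type, and collect genes with an absolute log2 fold change above 1 and the same sign in all of them. Read that list carefully, because aging also acts across lineages. Keep coherent biology such as an interferon response, and exclude the isolated, unrelated genes.

Apply the exclusions only to the variable features, before scaling and PCA, and distrust the same genes in differential expression. Since the evidence for them is observational, rerun without exclusions and compare loadings, markers and library mixing.

Finally, use Xist and Y-linked counts to confirm that any old-specific cluster includes both sexes. Otherwise it might represent one mouse. You will need replicate libraries to establish an age effect.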